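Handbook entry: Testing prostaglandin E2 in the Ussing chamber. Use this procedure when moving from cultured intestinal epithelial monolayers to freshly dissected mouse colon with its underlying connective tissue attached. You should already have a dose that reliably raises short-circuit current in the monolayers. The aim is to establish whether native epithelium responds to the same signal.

1. Pretreat one piece with indomethacin to suppress prostaglandin synthesis. Dissected colon makes its own prostaglandins, which may saturate secretion and make responsive tissue look insensitive.
2. Keep an adjacent piece in vehicle equally long, because responses drift.
3. Let the baselines settle. Current should fall as endogenous prostaglandin clears.
4. Give both the monolayer dose, which bypasses the blocked enzyme.
5. Compare the changes, calculated as current after minus current before. Recovery with indomethacin supports prior saturation. Production varies between preparations, so test this before blaming inhibitory nerves.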